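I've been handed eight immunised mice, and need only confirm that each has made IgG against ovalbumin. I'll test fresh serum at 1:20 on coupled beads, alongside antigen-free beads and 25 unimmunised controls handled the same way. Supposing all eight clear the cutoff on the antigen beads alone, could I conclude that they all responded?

I'm putting crude material into a sensitive assay, where its other contents can mute the signal, as inhibitors from cat faeces hide parasites from PCR. Here complement could cost me two- to tenfold. Reports are mixed, so before trusting a negative I would check against serum heated at 56°C for 30 minutes, especially for scarce IgM, which dilution may not recover.

But this error misleads by concealing antibody, and I'm supposing eight positives. A lowered signal that still clears the cutoff gives the same answer. I'll use the serum as it is, set the cutoff at the control mean plus three standard deviations, and, if all eight pass, record that all responded.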